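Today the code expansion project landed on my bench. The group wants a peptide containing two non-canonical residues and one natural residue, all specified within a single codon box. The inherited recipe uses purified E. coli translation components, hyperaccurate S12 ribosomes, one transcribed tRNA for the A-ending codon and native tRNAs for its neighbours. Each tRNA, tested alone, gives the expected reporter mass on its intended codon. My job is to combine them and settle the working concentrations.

Those solo tests tell me that each tRNA can read its codon. They cannot tell me who wins once everything shares a tube. The lone transcript worries me, since it lacks the modifications that probably make its neighbours strong. S12 ribosomes screen out G:A at the third position, writing the anticodon base first, but C:A survives. A native with wobble C could therefore occupy my A-ending codon.

So my first change is to remake the neighbours as transcripts, while keeping the ribosomes. I would rather give up some efficiency and have a fair contest.

Next I will compete equal amounts of the charged transcripts, each bearing a different isotopologue, on single-codon reporters with recharging prevented. Each overlap-corrected peak's fraction of the summed signal tells me who owns that codon.

Only then will I tune concentrations with the real residues, which may upset the balance again. I will begin around 10–15 µM each and push any loser toward 30 µM. A clean split is not assured, so I will confirm the mass from a combined template.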